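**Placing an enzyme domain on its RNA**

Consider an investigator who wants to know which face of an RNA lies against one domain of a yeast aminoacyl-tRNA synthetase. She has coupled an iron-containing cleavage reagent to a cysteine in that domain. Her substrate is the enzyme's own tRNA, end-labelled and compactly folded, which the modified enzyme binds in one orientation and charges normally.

Purified components can give blurred maps when a loosely specific protein occupies many weak sites on unstructured RNA. Dilute nuclear extract may then help, probably by blocking those sites. A folded tRNA bound in one orientation presents no such difficulty, so the conventional reaction is appropriate and avoids the extract's radical scavengers. The investigator forms the complex in buffer, treats it with 5 mM fresh ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice, and quenches it. She then resolves the fragments and compares normalized bands against a mock-conjugated cysteine-free control.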